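A contact assay is meant to establish how much insecticide kills an insect. Yet a greasy compound dropped onto citrus psyllids in solvent alone may seem harmless. A little surfactant exposes its potency, probably by improving wetting and uptake at the waxy cuticle. Being dissolved does not ensure being delivered.

Peptide assays can also fall short. When E. coli with a weakened envelope is grown in a reactor, chromatography of the acidified culture liquid may find almost no product, although detergent reveals plenty. Vesicles probably shield it from extraction. Each method appears to underestimate because something separates reagent from target.

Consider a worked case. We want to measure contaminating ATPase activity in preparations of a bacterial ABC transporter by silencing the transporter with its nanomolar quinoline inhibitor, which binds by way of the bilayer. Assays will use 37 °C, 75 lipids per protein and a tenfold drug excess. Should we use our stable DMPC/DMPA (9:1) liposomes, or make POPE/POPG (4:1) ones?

Lipid now occupies the position of cuticle and vesicle. If it excludes the drug, the transporter keeps working, its activity is attributed to contaminants, and a clean preparation is rejected. Detergent is no simple cure here, since the membrane must survive.

Analogy cannot say which lipids are better. It is a particular fact about this pair that inhibition demands some 30 times more compound in DMPC/DMPA, possibly through poorer entry. Supplying that 300-fold excess would bring the drug's membrane mole fraction as high as 300/(300 + 75), or 80%, risking disruption.

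Choose native-like POPE/POPG, where tenfold gives substantial inhibition. Titrate from equimolar to at least 300-fold, with one hour's preincubation and a solvent control in the same lipids, and confirm that activity levels off at low loading before assigning the remainder to contaminants.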